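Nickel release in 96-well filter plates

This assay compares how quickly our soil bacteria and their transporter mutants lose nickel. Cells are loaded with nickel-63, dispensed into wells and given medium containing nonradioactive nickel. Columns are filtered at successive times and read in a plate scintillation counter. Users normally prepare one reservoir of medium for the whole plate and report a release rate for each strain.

1. Determine every strain's half-inhibitory nickel concentration for growth, because one shared reservoir may overload sensitive mutants.
2. Bracket a tenth of that value with several chase doses, all greatly exceeding the tracer. Stronger chases can slow release by inhibiting cells or diluting internal label.
3. Measure total nickel in nonradioactive duplicates by ICP-MS before and after chasing, because the counter cannot see overload.
4. Lower any dose that combines slower release with soaring nickel content. Check each new strain, since this precaution is extrapolated from sparse zinc data.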